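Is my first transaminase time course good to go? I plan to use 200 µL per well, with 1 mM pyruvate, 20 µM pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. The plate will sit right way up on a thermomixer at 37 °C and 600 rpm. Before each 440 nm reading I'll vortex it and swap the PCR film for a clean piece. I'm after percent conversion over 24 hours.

Think about where your colour will be when the beam arrives. You are treating it as a dissolved dye, but it is a precipitate. Any suspended solid makes absorbance an unreliable measure of amount, and a solid that sticks to the lid gets thrown out with it.

In your wells, vortexing will give a murky red suspension that could read too high or too low. Each film swap then removes whatever has stuck, biasing subsequent points downward. You would see that the enzyme works, but couldn't defend the percentages.

The useful trick with this donor is that its precipitate forms a see-through layer on the adhesive, and that layer can be quantified. Press optically clear film firmly over every well, take a baseline, and put the plate on the mixer upside down, checking that the liquid touches the film. Flip it upright to read at 440 nm, averaging nine spots per well, then flip it back. Make your calibration from 0.1–1.0 mM pyruvate treated identically and reacted to completion, ideally confirmed by HPLC. Skip the vortexing, and take every reading through the same piece of film, however red it gets.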